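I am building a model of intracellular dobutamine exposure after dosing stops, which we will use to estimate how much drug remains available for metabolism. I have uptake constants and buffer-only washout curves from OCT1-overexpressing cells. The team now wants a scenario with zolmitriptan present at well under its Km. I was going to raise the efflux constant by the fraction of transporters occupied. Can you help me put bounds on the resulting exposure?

Your adjustment could move exposure the wrong way. A second substrate can inhibit OCT1 export despite low occupancy, even without inhibiting uptake. Include a scenario where retained dobutamine is about twice the control from two to ten minutes, alongside unchanged and faster efflux.

Then measure washout with and without zolmitriptan at 0, 0.5, 2, 5 and 10 minutes, and integrate those curves for exposure, since one rate constant may not fit. Doubling is supported only for sumatriptan as the partner, and effects should be smaller at lower OCT1 expression.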